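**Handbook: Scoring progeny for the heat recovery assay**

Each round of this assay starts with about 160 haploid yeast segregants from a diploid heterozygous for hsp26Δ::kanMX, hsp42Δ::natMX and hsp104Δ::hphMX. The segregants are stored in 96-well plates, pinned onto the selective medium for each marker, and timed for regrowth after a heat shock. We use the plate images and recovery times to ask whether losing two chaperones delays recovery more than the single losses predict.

Plate scoring needs molecular backup for every strain when a deletion is followed with dsdAMX. Calls made on D-serine can be wrong unusually often without upsetting the controls or segregation ratios. This diploid carries only kanMX, natMX and hphMX, so no assignment depends on D-serine, and the normal plate workflow applies.

1. Pin from the stocks used for the heat shock onto G418, nourseothricin, hygromycin and a nonselective plate. Using the same stocks ties each genotype to its phenotype, and the nonselective plate distinguishes a missed transfer from drug sensitivity.
2. Include a known resistant and a known sensitive strain on each drug. These show that the batch of medium selects properly.
3. Score clear growth as the deletion and clear absence of growth as the native allele. Restreak and retest ambiguous spots, because carried-over cells can resemble weak resistance.
4. Count the carriers of each marker. With 160 progeny, roughly 42–58% is compatible with equal segregation. A larger departure is a reason to look at spore viability and the plates.
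5. Carry out the routine PCR spot-check on about 30 strains drawn from all eight classes. This catches gross problems such as a rotated plate, although a clean result only places the error rate below about 10%. Extend PCR to the whole set only at a locus with a confirmed error.
6. Enter the genotypes, keeping any PCR results in their own column and leaving unresolved calls blank. A guessed call can put a strain in the wrong class.
7. Fit recovery time against the three deletions and their interactions, stating whether times were logged, because the scale defines what the single losses predict. Report each interaction with its confidence interval.

When the spot-check agrees, the plate scores are the final genotypes, and the analysis can go ahead.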